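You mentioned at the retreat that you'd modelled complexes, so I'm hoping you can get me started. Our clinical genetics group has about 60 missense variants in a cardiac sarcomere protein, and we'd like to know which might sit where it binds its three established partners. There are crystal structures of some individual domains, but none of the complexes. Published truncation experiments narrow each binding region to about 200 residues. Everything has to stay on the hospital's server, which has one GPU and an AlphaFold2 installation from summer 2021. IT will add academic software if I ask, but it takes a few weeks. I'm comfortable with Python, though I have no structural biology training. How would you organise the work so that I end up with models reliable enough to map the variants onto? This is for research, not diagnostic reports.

Ask IT today for AlphaFold 2.3 with its Multimer weights and databases, plus ChimeraX. Your installation predates Multimer, which is considerably better at complexes. LocalColabFold also works, but needs local databases because it sends sequences out by default.

1. While waiting, predict each protein's binding region alone and compare with the crystal structures. Check that variant numbering matches your isoform.

2. Extend each region to whole domains, using those structures and UniProt. Check for coiled coils, which often need two copies of a chain.

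3. Run each wild-type pair separately in Multimer, with five models and five seeds. Include a related solved complex and a presumed non-binder as controls.

4. Look for ipTM (interface confidence) above about 0.8, interface pLDDT (local confidence) above 70, low predicted aligned error between chains, and the same pose across runs. An ipTM of 0.6 to 0.8 is tentative. If results are poor, try shorter overlapping fragments.

5. Use Biopython to flag variant residues within 5 Å of the partner, recording how consistently each appears. Label them likely interface, possible interface, elsewhere or unresolved, and note buried residues, which may disrupt folding instead.

If IT can't provide Multimer, request Rosetta and model pairs in your current installation with a 200-residue numbering gap between chains. For those models, Rosetta's interface energy after constrained relaxation can expose wrong, barely touching poses better than confidence scores. This may not hold everywhere, so check it on related solved complexes.

Don't model the mutants to judge their effects, as AlphaFold is largely insensitive to single substitutions. Where no convincing model emerges, report only whether variants fall within the published binding region.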